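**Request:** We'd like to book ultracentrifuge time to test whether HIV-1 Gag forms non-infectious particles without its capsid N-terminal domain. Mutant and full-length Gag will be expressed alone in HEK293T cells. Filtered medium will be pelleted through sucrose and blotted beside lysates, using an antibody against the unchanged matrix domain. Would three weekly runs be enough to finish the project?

**Reply:** The obvious worry is that the deletion removes your epitope, but a matrix antibody avoids that. What affects the booking is that everything leaving one compartment is being credited to a single process, which gets overestimated if there's another exit. Sludge tests can mistake loss of dissolved carbon for biodegradation, probably because some merely sticks to solids.

Gag, too, has another way out of the cell, probably on membrane fragments that filter and sediment along with particles. Three concordant runs could persuade you that the domain is unnecessary when assembly has failed.

This deletion can give a band strong enough for Coomassie while forming no recognizable particles, so please book electron microscopy too. At each 48-hour harvest, fix some producer cells, including full-length and empty-vector controls, and reserve some pellet. We'll search thin sections for buds and dense spheres of about 100 nm, and image the pellet if we find only membrane patches. Until then, report release in pelletable form, with particle formation undetermined.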